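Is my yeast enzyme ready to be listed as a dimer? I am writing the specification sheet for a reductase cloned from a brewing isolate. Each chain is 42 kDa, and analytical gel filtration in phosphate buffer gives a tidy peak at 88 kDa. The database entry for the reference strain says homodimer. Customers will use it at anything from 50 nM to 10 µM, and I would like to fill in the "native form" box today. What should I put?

Put "apparent mass 88 kDa, stoichiometry provisional" for now, then verify your own variant with measurements that do not depend on shape. Columns respond to hydrodynamic size and dilute what you load. An elongated monomer or a dissociating larger assembly could elute there, however well it matches the database.

1. Align your isolate's actual sequence with the reference. Pay most attention to cysteines, since gaining just one can change the dominant assembly.

2. Run SDS-PAGE with and without reductant. If disulfide-linked dimers appear, they could be pieces of a bigger particle. Compare native masses with and without DTT, or test a variant lacking the cysteine.

3. Weigh the individual species, preferably in two ways. Mass photometry works near 100 nM in most buffers, although your monomer is close to its 30–40 kDa lower limit. Native mass spectrometry covers roughly 0.2–40 µM, needs a volatile buffer in place of phosphate, and gives only relative abundances. Multi-angle light scattering also avoids shape bias, but averages unresolved species.

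4. Vary concentration across your customers' range, and vary the wait after dilution. Shifting proportions indicate equilibrium. For dimerisation, fit Kd = [monomer]²/[dimer]. An unchanging mixture suggests covalent or kinetic trapping.

5. If you collect small-angle X-ray scattering, fit the entire curve as a mixture, including assemblies absent from the crystal. Forward scattering gives only an average and inherits concentration errors, so it can agree with the column while both mislead.

6. If you want candidate models, run AlphaFold Multimer with several copy numbers and inspect those with ipTM above 0.85 for clashes or incomplete symmetry. It can miss hexamers and disulfide effects.

7. Check that the methods agree at comparable concentrations, then list each species with its concentration, buffer, redox state and sequence variant.

You may well find a plain dimer throughout. How often a strain's cysteine changes assembly is poorly known, so test yours.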